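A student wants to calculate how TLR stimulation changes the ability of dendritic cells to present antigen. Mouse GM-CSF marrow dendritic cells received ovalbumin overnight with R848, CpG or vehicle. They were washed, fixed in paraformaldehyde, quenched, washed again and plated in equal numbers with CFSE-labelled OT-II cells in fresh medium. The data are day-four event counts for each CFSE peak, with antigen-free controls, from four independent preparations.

Each division halves a T cell's CFSE, so peak i holds cells that have divided i times. What drives those divisions depends on the presenting cell. Live GM-CSF dendritic cells kept with TLR7 or TLR9 agonists also produce nitric oxide and prostaglandin E2, and both pathways must then be blocked before division reflects stimulation. Here the dendritic cells were fixed and washed. They cannot sustain production of either mediator, and earlier secretions have been removed, so the ordinary calculation applies without inhibitors.

One founder dividing i times yields 2^i descendants. If peak i contains N_i events, it therefore represents P_i = N_i ÷ 2^i founders. Summing over all peaks, including the undivided one, gives the mean number of divisions per founder:

Division index = Σ(i × P_i) ÷ ΣP_i.

Set peak zero from the antigen-free controls, compute the index for live CD4 cells, and compare each agonist with vehicle within each preparation. A higher index indicates more effective surface presentation and costimulation at the time of fixation. It does not by itself establish adjuvant strength in animals.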